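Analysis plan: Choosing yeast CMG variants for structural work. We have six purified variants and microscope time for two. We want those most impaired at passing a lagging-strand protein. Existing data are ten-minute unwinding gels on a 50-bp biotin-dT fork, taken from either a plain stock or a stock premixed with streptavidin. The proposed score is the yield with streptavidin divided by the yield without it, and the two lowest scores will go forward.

Collect the ranking data again, with each variant loaded before the roadblock is attached. Premixing can remove about half the signal, apparently by impeding loading, so the existing scores could send two poor loaders to the microscope.

Each reaction will contain 5 nM plain fork, 50 nM CMG and 0.1 mM ATPγS. After two hours at 37°C, it will receive saturating traptavidin, and only afterward 2.5 mM ATP, excess biotin and single-stranded competitor. We will sample over time at 30°C, since an endpoint can conceal pausing.

At each time, we will calculate:

Passage score = fraction unwound with traptavidin added after loading / fraction unwound without traptavidin.

Variants with reproducibly low scores relative to wild type will be selected. Parallel premixed reactions will identify those that suffer only at loading. Before calling any delay steric, we will compare duplex melting with and without the protein.

Scoring also requires that the duplex retain traptavidin during a matched, enzyme-free biotin challenge. We are replacing streptavidin because its spontaneous release from duplex biotin-dT could make a stalled variant look competent.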